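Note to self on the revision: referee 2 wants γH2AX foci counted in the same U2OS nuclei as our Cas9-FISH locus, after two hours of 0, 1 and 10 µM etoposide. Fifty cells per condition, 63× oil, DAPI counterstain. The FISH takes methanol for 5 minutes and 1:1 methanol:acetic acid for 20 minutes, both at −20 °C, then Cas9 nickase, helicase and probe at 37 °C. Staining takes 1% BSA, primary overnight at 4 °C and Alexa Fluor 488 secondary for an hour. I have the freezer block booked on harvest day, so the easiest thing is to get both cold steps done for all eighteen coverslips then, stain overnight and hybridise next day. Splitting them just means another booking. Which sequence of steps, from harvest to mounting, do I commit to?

Doing both cold steps at harvest is attractive, so the question is whether γH2AX will still be there to stain afterwards. Methanol alone is a common fixative for these foci and does not worry me. Twenty minutes in 50% acetic acid is different, because histones are acid soluble and nothing has crosslinked them. The cold and the methanol may limit extraction, so loss is not certain, but your epitope is on a histone. Partial loss could erase weak foci at 1 µM while leaving a convincing 10 µM control, distorting the very counts the referee wants.

Could you fix in formaldehyde first? That would retain histones, but crosslinking risks obstructing Cas9 and the helicase, and would mean revalidating the FISH. Hybridising before staining does not help, since the acid still comes first. Nor should the nickase create false foci, because fixed cells cannot mount a damage response.

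That leaves staining between the two cold steps. Alexa Fluor 488 should tolerate the solvent, and bound antibodies have a reasonable chance of being precipitated in place, though labs report mixed results on whether staining survives. Acid could still strip some signal, but in this order you can see the foci beforehand and measure any loss. That is worth another freezer booking.

Split the steps. Harvest after the two hours of etoposide, rinse, fix in methanol for 5 minutes at −20 °C, rehydrate in PBS, block in 1% BSA and apply primary overnight at 4 °C. Next day, wash, apply secondary for an hour and wash again. Then give methanol:acetic acid for 20 minutes at −20 °C, rehydrate, run the nickase, helicase and probe steps at 37 °C, wash, counterstain with DAPI and mount. Take one 1 µM coverslip through the acid and FISH ahead of the rest, imaging the same nuclei before and after to confirm that foci persist and the locus labels. I am fairly confident this is the safer order.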